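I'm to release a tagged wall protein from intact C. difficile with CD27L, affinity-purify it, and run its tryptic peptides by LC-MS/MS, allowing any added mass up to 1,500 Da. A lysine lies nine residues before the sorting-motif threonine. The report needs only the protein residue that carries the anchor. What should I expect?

An unmanageably long peptide would be the usual worry, but that lysine should give a convenient length.

More interesting is that I'll be seeing an attachment as a mass, and structures of equal mass tend to get reported as whichever was expected. In this preparation, stems can lose L-Ala by an unknown route and begin at D-Glu. An added 372.164 Da then looks like an ordinary tripeptide, although its alanine is most likely last.

For that to mislead me, my conclusion would have to depend on order within the stem. I'm only locating it on the protein, and both isomers hang from the same residue. The open search will admit lighter stems too.

I expect a peptide ending at the motif threonine, probably with several different additions. I'll run the search as planned, locate the addition from the usual backbone fragments, and report that residue.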